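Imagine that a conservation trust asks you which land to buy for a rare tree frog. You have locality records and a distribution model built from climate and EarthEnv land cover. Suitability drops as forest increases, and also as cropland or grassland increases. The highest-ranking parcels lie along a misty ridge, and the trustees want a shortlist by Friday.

Before they spend anything, ask why that ridge wins. These layers pool several maps, and when the maps quarrel, every class gets a modest score. Your model may be rewarding the quarrel. So map each pixel's largest score, using all classes except open water, and lay it beside suitability. Are the frog records and winning parcels low compared with the background? Then you cannot sell them as valuable edge habitat. They might be patchwork, or unbroken forest that was mislabelled. Get independent, sharper imagery, or walk the ridge, before recommending a purchase.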